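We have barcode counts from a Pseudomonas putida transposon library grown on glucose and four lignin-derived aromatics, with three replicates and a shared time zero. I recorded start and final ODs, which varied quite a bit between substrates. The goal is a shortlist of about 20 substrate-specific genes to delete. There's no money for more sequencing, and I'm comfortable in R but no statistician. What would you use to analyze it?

I'd use limma in R on gene fitness scores.

- Keep insertions in the central 10 to 90% of genes, requiring roughly 30 time-zero reads per gene.
- Calculate barcode log2 ratios against time zero with a pseudocount, average by gene, and median-center each sample.
- Calculate doublings, log2(final OD/starting OD), and plot each aromatic's scores against glucose. Divide by doublings if the trend is straight, with slope near the doubling ratio. Otherwise, dividing can create false hits, for example when counts bottom out, so try normalizeBetweenArrays(scores, method = "cyclicloess") instead. Replot afterwards, since this can erase real broad differences. Treat cultures below about three doublings cautiously.
- Contrast each aromatic with glucose using eBayes(trend = TRUE), supplying average log counts as Amean.

Take genes below 5% FDR that are near neutral on glucose and supported by several barcodes, then rank by effect. Compare aromatics to separate specific from shared steps, and spread your 20 across operons, since insertions can be polar.

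The FEBA scripts are a good alternative for matching the Fitness Browser, whose P. putida data offer a free cross-check.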